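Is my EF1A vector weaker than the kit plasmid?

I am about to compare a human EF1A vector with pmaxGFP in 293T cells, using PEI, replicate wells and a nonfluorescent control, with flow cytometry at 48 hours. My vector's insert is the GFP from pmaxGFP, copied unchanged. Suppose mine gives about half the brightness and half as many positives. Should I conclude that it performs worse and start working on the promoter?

A cytometer calls a cell positive when its fluorescence clears a background threshold, so the count reflects both expression and the fluorescent protein used. That causes trouble when, for example, a TurboGFP vector is compared with pmaxGFP, whose GFP reads higher in transiently transfected 293T cells.

Your plasmids carry the same insert, so the reporter cannot explain a gap. Yes, that result would mean your vector performs worse here. CMV with a chimeric intron gives roughly double the readings of human EF1A, so make that promoter and intron your first change.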